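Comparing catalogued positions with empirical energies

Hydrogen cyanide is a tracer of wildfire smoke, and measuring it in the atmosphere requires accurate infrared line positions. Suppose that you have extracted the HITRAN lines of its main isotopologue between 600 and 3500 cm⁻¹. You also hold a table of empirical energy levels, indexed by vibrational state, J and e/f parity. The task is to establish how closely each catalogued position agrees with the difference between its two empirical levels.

Establish each line's identity before looking up its levels. A large fraction of records can carry the wrong P/Q/R branch despite sound positions, intensities and lower states. A direct lookup then selects the wrong upper J, creating a false residual of roughly 3J cm⁻¹ per unit of error.

Set aside incomplete assignments, and use the reference codes to find the parent list and learn which positions are purely calculated. Pair records with that list by exact lower assignment, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, at the same temperature and abundance. Leave out branch, upper J and upper parity. Vary the tolerances to confirm that pairs are unique and stable.

Where upper labels disagree, choose the allowed empirical level with J′ = J″ − 1, J″ or J″ + 1 that reproduces E″ + ν. Correct branch and parity, retaining the originals.

Now join on labels without a wavenumber window, so that real discrepancies remain visible. Report relabellings, position differences and unmatched lines separately. Evidence for this fault is narrow, so measure its rate in your release. If that is negligible, direct lookup is appropriate.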